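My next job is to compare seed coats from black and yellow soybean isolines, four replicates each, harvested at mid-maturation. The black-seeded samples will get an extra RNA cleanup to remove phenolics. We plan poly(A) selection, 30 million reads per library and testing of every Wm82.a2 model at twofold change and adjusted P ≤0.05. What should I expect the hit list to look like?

The groups will be handled differently, and I'll be trusting a reference to say what counts as signal. Handling can change how much background material remains. If the reference gives that background many names, one uneven residue becomes a crowd of hits, all pointing the same way.

In these libraries the residue is ribosomal RNA, which the cleanup might alter. So alongside pigment genes, I may see a block of similar, poorly described models, lower in whichever isoline retains less rRNA. I can't predict which that will be, and balanced libraries should show little effect. I could easily mistake such a block for a consequence of seed colour.

Those names exist in Wm82.a2, where dozens of ribosomal DNA segments are annotated as genes and can survive the usual filters. On thin evidence, they can reach a quarter to a third of one direction. I'll flag transcripts with about 90% identity to nuclear or organellar rRNA over 100 bases, and plot rRNA fractions by isoline. Then I'll exclude flagged models before normalization and tabulate both directions with and without them.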